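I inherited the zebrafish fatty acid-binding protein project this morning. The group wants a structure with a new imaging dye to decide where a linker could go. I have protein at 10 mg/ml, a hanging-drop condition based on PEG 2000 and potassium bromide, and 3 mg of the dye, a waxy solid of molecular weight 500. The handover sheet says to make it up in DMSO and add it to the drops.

Before I commit all the solid, I should think about where it ends up. Adding 0.2 µl of 10 mM stock to a 2 µl drop leaves 0.9 mM dye in only 9% DMSO, with salt present. Something this waxy could fall out and spoil crystal growth, however good the tube looks. I could use less, but I need well-filled sites to place that linker.

I want a solvent that still helps after dilution, and a surfactant might, presumably through micelles. I'll blend 250 µl Cremophor EL with 245 µl ethanol, 400 µl PEG 400, 100 µl water and 5 µl of 1 M Tris-HCl pH 8.0. One milligram of dye in 200 µl makes 10 mM. Another milligram goes into 200 µl DMSO for neighboring drops, since the blend is hardly proven and DMSO may suffice.

Each solvent gets two blanks. If drops lacking protein go cloudy, I'll blame dye solubility. If those lacking dye do, I'll suspect that the protein dislikes the solvent or reservoir. I won't call anything a complex until I see the dye in an omit map.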